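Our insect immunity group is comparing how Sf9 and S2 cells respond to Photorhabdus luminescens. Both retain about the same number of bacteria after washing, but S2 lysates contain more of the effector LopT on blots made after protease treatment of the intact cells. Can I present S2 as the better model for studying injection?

Check engulfment first. S2 cells are phagocytic, and LopT from swallowed bacteria also survives protease. Equal retained totals say nothing about location. Reproduce your infection on slides, stain external bacteria, then fix, permeabilize and stain all bacteria in another color. Count those with only the second stain as internal and the rest as external. Compare the S2/Sf9 ratio of each count per cell with your LopT ratio. If LopT tracks internal numbers, describe greater cell-associated effector accompanying greater engulfment. If engulfment is comparable or negligible, your interpretation remains plausible.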